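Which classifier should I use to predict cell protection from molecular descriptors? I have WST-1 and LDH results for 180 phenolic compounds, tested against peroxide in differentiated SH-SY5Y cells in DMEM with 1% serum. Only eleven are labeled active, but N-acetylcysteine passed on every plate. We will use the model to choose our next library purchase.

Verify your inactive labels before fitting anything. Your medium can hide protectants, and a model would learn those misses. N-acetylcysteine cannot vouch for the labels, since it rescues in both DMEM and Neurobasal.

Retest a diverse subset on cells switched one day earlier to serum-free Neurobasal-A plus 0.4% antioxidant-free B27, alongside DMEM. Titrate peroxide to comparable injury and add compounds simultaneously. Include 5 µM carnosic acid as a check, since the slim evidence rests on it. If new actives appear, rescreen the library and train on medium-specific labels.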